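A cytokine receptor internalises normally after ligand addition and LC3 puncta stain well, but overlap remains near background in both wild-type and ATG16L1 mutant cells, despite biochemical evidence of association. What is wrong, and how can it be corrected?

The likeliest explanation is that the encounter is brief and involves few receptors, so a fixed snapshot misses it. LC3-positive carriers soon fuse with lysosomes, where the receptor and its label are degraded. Because wild-type cells are also at background, the assay cannot yet say anything about the mutant.

To correct this, slow turnover and synchronise uptake. Pretreat both lines with bafilomycin A1, starting with 75 to 100 nM for one to two hours, and keep it present throughout. Bind ligand and a non-blocking, labelled receptor antibody on ice for 30 minutes, wash, warm to 37°C, and fix at 0, 5, 15, 30, 60 and 120 minutes. Include ligand-only and drug-only samples, since ordinary autophagosomes also accumulate. Overlap that emerges at one time, or only with ligand plus drug, supports this explanation.

Bafilomycin blocks V-ATPase-driven LC3 lipidation, which needs the ATG16L1 WD40 domain, but it does not abolish every WD40-dependent readout. For IL-10RB, it reveals both the overlap and its WD40 dependence. Other receptors may differ, so check that it separates full-length from WD40-deleted controls. If it does not, or the route is known to need the V-ATPase, use E64d and pepstatin A, each at 10 µg/ml, added two to four hours beforehand. Chloroquine is unsuitable because it induces endosomal LC3 lipidation.

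The second possibility is that the measurement dilutes a real signal. Whole-cell coefficients are dominated by surface receptor, biosynthetic receptor and unrelated autophagosomes. Follow only the surface-labelled pool, acid-strip what remains outside, and score the percentage of receptor vesicles carrying LC3 in confocal stacks. Allow for LC3 rings around cargo, which give little pixel overlap, and estimate chance by shifting one channel. Rescoring existing images is the quickest check, so do it first.

Third, faint endosomal LC3 may be extracted even when bright autophagosomes stain well. Compare Triton with digitonin or cold methanol after PFA, using 100 µM monensin for an hour, without bafilomycin, as a positive control.

Finally, the association may be real without producing LC3-positive carriers, since binding ATG16L1 does not guarantee lipidation, and proteins can also associate after lysis. If the time course is negative, use live imaging with low-level fluorescent LC3 or proximity ligation, with unstimulated and receptor-negative controls. If those also fail, compare receptor degradation and signalling between the genotypes.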